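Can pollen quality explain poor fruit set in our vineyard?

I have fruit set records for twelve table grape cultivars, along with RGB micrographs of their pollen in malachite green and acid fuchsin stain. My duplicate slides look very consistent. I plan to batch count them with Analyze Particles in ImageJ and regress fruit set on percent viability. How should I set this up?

Most people reuse one small minimum size for both channels, which can bias the predictor in your regression. Red supplies all grains and green supplies viable ones, but certain cultivars have small fuchsin-stained protrusions on viable grains that get counted only in green. Three per twenty viable grains would make a true 60% read 69%. Duplicate slides would simply repeat the error.

Inspect each cultivar, then measure some aborted grains, viable grains, and protrusions. Split and separately threshold the channels, and run Dilate, Fill Holes, Erode, and Watershed.

Now give Analyze Particles two different size ranges. Start red below your smallest aborted grains. Start green slightly below the smallest viable grains in your finest-grained cultivar. Leave the upper size and circularity limits loose. Add up about 1,000 grains per sample and take 100 × green / red.

The gain depends on your material, so try both green minimums and examine what drops out. Verify each cultivar against a hand count before fitting the regression. If protrusions rival viable grains in size, tally that cultivar manually.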